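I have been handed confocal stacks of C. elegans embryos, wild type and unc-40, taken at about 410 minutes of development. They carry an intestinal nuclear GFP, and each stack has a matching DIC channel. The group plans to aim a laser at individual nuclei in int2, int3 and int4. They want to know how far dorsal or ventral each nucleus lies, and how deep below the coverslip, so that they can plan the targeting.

Do I need a membrane reporter? I would if I were scoring ring rotation, because nuclei can lie dorsal and ventral while their cells remain left and right. That can make a nearly universal defect look minor, so rotation must be judged from cell boundaries against the midlines.

Here, though, the laser is aimed at the nucleus itself, and nothing is being inferred about the cell around it. Nuclear GFP shows exactly what I need. I will orient each embryo, mark the nuclear centres, and report their positions and depths by genotype.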